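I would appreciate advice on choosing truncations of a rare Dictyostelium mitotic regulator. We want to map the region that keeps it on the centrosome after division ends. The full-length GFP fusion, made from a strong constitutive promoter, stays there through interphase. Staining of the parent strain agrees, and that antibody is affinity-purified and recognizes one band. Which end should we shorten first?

Hold the truncations until you know that the native protein stays. You could otherwise map a region that retains only surplus protein. The staining cannot settle this, because a similarly sized permanent component might supply its signal. That is unproven, and null cells, if viable, would test it.

First insert mNeonGreen just before the endogenous stop codon. Film a healthy, PCR-verified clone carrying red tubulin through division and onward, scoring any signal loss. Remedy poor brightness with a tandem tag, never a stronger promoter. If the signal vanishes, map mitotic recruitment instead.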